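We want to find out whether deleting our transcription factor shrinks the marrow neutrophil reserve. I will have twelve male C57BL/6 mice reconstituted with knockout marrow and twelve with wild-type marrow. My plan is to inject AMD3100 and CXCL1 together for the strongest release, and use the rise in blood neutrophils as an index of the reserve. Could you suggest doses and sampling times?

Please don't inject them together. In chimeras like yours, that causes rapid deaths, and wild-type controls die too. Give AMD3100 at 5 mg/kg intraperitoneally, set a timer for 20 minutes, and then give CXCL1 at 40 µg/kg intravenously. Mice dosed this way show no outward harm. Make the interval its own numbered step in your protocol.

Using both drugs is reasonable for probing a reserve, as the sequence gives almost double the roughly eightfold rise from CXCL1 alone.

There is enough lab-to-lab variation that you should confirm the schedule in your own hands. Set aside a few extra chimeras of each genotype for the sequence, each drug singly, and vehicle. Stay with them throughout, with approved humane endpoints in place. Count neutrophils before injection and 1, 2 and 3 hours after, which also suits the main experiment.

Should the mice sicken or the pair fail to beat both single drugs, adjust the dosing or pilot KRH3955 alone at 2.5 mg/kg intravenously. Otherwise, run all twenty-four on the staggered schedule.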